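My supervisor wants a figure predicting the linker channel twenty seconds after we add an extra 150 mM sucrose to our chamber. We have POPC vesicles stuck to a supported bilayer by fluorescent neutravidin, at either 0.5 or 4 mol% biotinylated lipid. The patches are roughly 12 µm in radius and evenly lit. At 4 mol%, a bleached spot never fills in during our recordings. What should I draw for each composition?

Most people would start with a uniformly bright disc at 4 mol%, reasoning that stuck bonds must break where they stand. However, your bleached spot tests unloaded bonds. Water blisters stretch them, which supplies a much stronger push toward areas of close contact, and even that packed layer gives way.

Draw nearly black holes in both panels, since 150 mM should be enough to open blisters. They may cover up to about half the patch. Keep the surroundings evenly bright, omit prominent rims and expand the outline by approximately the holes' area.

Fractional penetration from the edge scales as √(D/(RKΔΠ)). Here D is solute diffusivity in the gap, R is patch radius, K is water permeability and ΔΠ is the osmotic pressure jump. Crowding hinders both solute and water movement, so give the 4 mol% patch a fringe of small holes around an intact centre. Give the 0.5 mol% patch larger holes reaching further inward. Label the sizes as schematic, because experiments support these trends only qualitatively.

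Afterwards, check that the holes sit under lipid domes and that total linker signal, corrected for background and bleaching, stays constant.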